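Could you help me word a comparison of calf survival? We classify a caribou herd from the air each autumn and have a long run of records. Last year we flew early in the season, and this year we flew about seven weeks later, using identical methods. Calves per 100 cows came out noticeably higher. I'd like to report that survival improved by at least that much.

Hold off on "at least." Later flights can yield higher ratios despite continuing calf deaths, possibly because mothers become easier to find once they rejoin groups.

Use your records to fit ratio against survey day and year, treating growth and decline separately and checking that day and year aren't confounded. Multiply the daily slope by your 49-day delay and subtract that from this year's ratio. Recalculate with both confidence limits, even for a nonsignificant slope, and add sampling error. If no difference remains plausible, write that improved survival is not established.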